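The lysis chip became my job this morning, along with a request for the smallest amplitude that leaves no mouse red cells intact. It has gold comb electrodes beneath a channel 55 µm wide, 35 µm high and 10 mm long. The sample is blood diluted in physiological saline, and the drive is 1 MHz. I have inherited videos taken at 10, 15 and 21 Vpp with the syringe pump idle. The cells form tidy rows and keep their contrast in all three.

My first thought is to go higher, but those rows bother me. In saline at this frequency, negative dielectrophoresis should line cells up along the weak-field middle of each finger. They are sheltering there, so the videos cannot tell me what happens to cells swept over the edges. I need thresholds under continuous flow, one for each speed.

Dividing 10 µL/hr by the cross-section gives about 1.4 mm/s, so a passage takes seven seconds. I'll establish steady flow, see intact cells leaving, then apply 21 Vpp and film both ends. After several passages, I want cells still going in, none coming out, and no build-up on the combs. They must return when I switch off.

After cooling, I'll drop a volt and repeat until some survive, then do the same at higher speeds, where I expect to need more voltage. Heat could fool me, so I'll keep exposures brief and throw out runs where the outlet nears 50 °C. I'll confirm with effluent counts and hand back voltage against speed for this geometry.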